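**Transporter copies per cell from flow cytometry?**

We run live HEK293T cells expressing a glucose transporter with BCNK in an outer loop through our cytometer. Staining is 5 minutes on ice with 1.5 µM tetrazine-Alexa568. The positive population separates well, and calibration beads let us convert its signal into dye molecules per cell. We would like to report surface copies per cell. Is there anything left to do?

**Best answer:** Most people would increase dye or incubation time until the signal levels off, then call that complete labeling. However, live-cell labeling has a fast phase lasting a minute or two, followed by a climb slow enough to resemble saturation. Your conditions may tag just one exposed site in five, which beads cannot reveal and solution kinetics won't predict. Warming barely helps, while dye beyond about 1.6 µM buys less than proportional signal and risks damage.

Get a correction factor by microscopy:

1. Stain a version carrying cytoplasmic eGFP identically.
2. Unquench some dye with 500-fold excess BCNK for 30 minutes. Determine B, the count rate per molecule, for dye and eGFP by solution fluorescence correlation spectroscopy at your imaging settings.
3. Collect unsaturated photon-counting images of 15-40 cells. Use a shared membrane mask, since whole-cell eGFP includes internal transporters.
4. Compute N = mean counts / (pixel dwell time × B).
5. Divide your dyes per cell by 0.8 × N(dye) / N(eGFP).

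Not every lab sees such low yields, so let this measurement decide your factor.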